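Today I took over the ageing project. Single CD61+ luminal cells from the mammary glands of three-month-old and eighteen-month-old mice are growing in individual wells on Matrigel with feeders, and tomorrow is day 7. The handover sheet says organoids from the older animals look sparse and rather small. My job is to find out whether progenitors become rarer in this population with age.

The natural first move is to count organoids blind, with one diameter threshold for both ages. But if old progenitors merely divide less, more of their clones will fall below that threshold, and I will report a loss that never happened. Extra mice would only repeat the bias.

I need to know what the blank-looking wells contain. After logging appearances, I will dissociate all wells individually with dispase and then trypsin. Each goes into its own adherent culture with irradiated fibroblasts, serum, EGF and 10 µM Y-27632 at 5% oxygen. Only big clones get diluted. After 6–7 days, any epithelial colony makes its source well positive.

That gives me two answers per age. Positive wells over assayed wells tells me whether progenitors are rarer. Colonies over fraction plated tells me whether each produces less. I will also try requiring several colonies, since one could be an undivided founder.

Inspection can undercount luminal progenitors roughly twofold, but that estimate has narrow support. I will tabulate appearance against colony formation at each age to measure my own undercount.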